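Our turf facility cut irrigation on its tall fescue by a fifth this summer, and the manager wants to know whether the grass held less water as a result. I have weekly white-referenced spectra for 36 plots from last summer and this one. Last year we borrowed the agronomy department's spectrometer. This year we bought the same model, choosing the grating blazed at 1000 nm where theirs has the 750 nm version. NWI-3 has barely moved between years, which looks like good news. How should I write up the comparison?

Borrow the agronomy unit again, run it beside yours over the same turf, and put both summers on one scale before reporting anything. The grating changed when the irrigation did, so an instrument offset could be hiding a real loss of water.

The panel does not guarantee agreement. Different gratings deliver different amounts of light at 970 nm, where a silicon detector is insensitive and stray light or dark signal may distort the ratio. Reading R970 just 2% low relative to R880 makes the index about 0.01 more negative, so the grass looks wetter. There is too little evidence to predict your offset from the specifications.

First, document the mirrors, grating and processing used each summer, and confirm that the borrowed unit has not been altered since.

Next, choose turf ranging from lush to parched, covering both years' values. Trigger the two instruments together over each plot, with equal height, field of view and smoothing, and a shared panel. Collect extra pairs on a second day and set them aside.

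For every reading, compute (R970 − R880)/(R970 + R880). Subtract your unit's index from the borrowed unit's, and graph that difference against the average of the two. With no trend, add the average difference to this summer's data. With a trend, use Deming regression to obtain a slope and intercept that convert your readings to the borrowed scale, since both instruments have error.

Apply the conversion to the reserved pairs and check that their differences scatter around zero. Then compare years, counting a change only if it exceeds the combined calibration and sampling uncertainty. If the pairs show negligible bias, the original values can stand.

Should the loan be impossible, tell the manager that these spectra cannot settle the question. You could instead compare both irrigation rates in one session with your own unit, backed by leaf water potential.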